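To model brain vascular malformations, researchers want a viral vector to seed just a few lesions in a newborn mouse. A dose that looks modest by gene-delivery standards seeds dozens. Those standards aim to reach many cells, whereas lesions need only rare events, and newborn vessels may be especially susceptible.

Now consider cholesterol leaving macrophages. With human serum as the recipient, the transporter ABCA1 carries a substantial share. Assume that share for mouse serum and you overshoot severalfold, possibly because its preferred acceptor is scarcer there. Each yardstick brings along the properties of its original setting.

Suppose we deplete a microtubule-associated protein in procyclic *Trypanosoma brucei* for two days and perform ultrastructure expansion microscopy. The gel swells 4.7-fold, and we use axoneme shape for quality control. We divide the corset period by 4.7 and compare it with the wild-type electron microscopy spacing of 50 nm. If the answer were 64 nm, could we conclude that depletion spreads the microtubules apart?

Our yardstick, like the standard dose and the human share, was established on something else. It comes from the gel, and we are applying it to the corset. The analogy cannot give the direction of error, but for this structure it is known: the division overstates spacing. We could be reporting a normal cell as a phenotype.

Untreated corsets already repeat at about 300 nm, which divides to 64. That is an apparent sixfold expansion, alongside cell lengths and round axonemes near 4.7-fold, probably reflecting differences in composition. So expand undepleted controls identically. In about ten flat patches per condition, search 190–470 nm before narrowing any window. Compare the measured periods directly, and report the controls' apparent corset factor beside the gel's.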